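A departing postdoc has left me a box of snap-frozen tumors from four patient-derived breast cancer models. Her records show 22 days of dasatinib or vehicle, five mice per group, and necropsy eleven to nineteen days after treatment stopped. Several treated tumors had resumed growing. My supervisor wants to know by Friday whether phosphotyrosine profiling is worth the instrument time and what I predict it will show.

Weeks of dasatinib can leave tumor signaling suppressed one to three weeks later, despite rapid plasma clearance. I will therefore recommend running this box before dosing anything new. I predict reduced phosphorylation of Src family kinases, their substrates, DDR1 and ephrin receptors. The regrowing tumors stay in, since they can carry this signature, and RNA sequencing could miss it.

I will correct loading from the immunoprecipitation supernatant, then calculate log2(treated / vehicle mean) per model. Support for that time window is slim, so I will plot the ratios against days off drug.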